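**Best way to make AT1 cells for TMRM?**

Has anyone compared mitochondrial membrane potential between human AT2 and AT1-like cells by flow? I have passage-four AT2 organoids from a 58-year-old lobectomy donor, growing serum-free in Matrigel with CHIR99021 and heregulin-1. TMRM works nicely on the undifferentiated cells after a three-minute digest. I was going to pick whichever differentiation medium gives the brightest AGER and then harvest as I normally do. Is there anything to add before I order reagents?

**Best answer:** Picking by brightness will probably lead you to the standard recipe, a LATS inhibitor without CHIR or growth factors, which can make adult organoids compact, vacuolated and very difficult to dissociate. Low TMRM might then just mean you hurt the cells.

Leave your medium complete and simply add the inhibitor. You still get strong AGER, and growth carries on. Starting around day ten, try 10 µM TRULI for a week, changing medium every two or three days.

Three minutes is unlikely to be enough afterwards. Budget up to half an hour in TrypLE at 37°C, with pipetting and a microscope check every four minutes, and stop at mostly single cells. Quench cold, spin five minutes at 400 × g, and rewarm before loading TMRM.

You'll have AT2 cells mixed with largely transitional AT1-like cells, so co-stain for AGER and check against intact organoids that the epitope survives. The viability benefit hasn't been quantified, so optimise on live AGER-positive singlets per dome, and make sure an uncoupler such as FCCP clearly lowers your signal.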